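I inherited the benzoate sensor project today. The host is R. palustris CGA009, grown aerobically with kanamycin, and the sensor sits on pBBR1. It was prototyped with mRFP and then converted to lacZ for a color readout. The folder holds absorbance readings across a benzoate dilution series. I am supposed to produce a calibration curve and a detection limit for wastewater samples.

First I'll measure copy number in the lacZ sensor itself, dividing marker copies by chromosomal dxs copies from qPCR of mid-exponential total DNA. Below one, my calibration would reflect poor maintenance. The prototype can't reassure me: kanamycin holds pBBR1-mRFP well but can fail with lacZ, or with an RSF1010 origin, while cultures still grow. My default is a gentamicin version at 300 µg/mL. Support for that is thin, so I'll check its ratio too, time how quickly each drug stops wild type, and give survivors ten days on drug-free plates. Calibration comes afterward.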